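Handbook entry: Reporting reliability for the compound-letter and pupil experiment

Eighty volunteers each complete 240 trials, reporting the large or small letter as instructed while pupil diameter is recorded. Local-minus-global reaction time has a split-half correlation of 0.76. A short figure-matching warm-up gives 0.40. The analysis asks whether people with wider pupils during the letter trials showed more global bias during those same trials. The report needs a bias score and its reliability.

A hasty report would mark the letter score down to 0.3-0.4, its usual retest level, and so understate its precision for this question. That discount matters when a score must represent someone on another day, and undirected matching can then do better despite a lower split-half. Here, pupil size and bias come from the same trials, so change between days never enters. Follow the ordinary procedure.

1. Use the letter score, because it measures the bias present during the recording. The warm-up is not an interchangeable measure.
2. Check accuracy in each level-by-congruence cell, because values under 0.6 can expose someone reporting the wrong letter. Recalculate the split-half after any exclusions.
3. Apply 2h/(1+h) to the split-half h, because each half contains only half the trials. With h = 0.76, report 0.86.
4. Bootstrap participants for an interval, because the estimate depends on who was sampled.
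5. Correlate bias with pupil diameter as planned. Describe the reliability as within-session, because that is what was measured and what the question requires.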